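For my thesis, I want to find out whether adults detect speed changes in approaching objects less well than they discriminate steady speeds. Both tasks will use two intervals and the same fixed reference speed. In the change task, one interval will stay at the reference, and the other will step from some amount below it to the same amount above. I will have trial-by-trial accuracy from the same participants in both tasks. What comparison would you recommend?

Use end speed minus reference speed as your change-task level, and compare it with test speed minus reference speed in the steady task. Call these d and Δ. Fit accuracy against each, take the 75% points, and estimate d/Δ across participants with a confidence interval.

The tempting measure is the step from bottom to top, but that is 2d, double the gap between your intervals. It hands an equally sensitive participant a threshold around 1.4 to 2 times the steady one. In adults watching looming motion speed up, it produces an apparent deficit that loses its support on the d scale. Include it as a clearly named secondary result.

If participants are comparing initial or final speeds, as is likely with your fixed reference, matching thresholds mean matching sensitivity. If they are instead using the step inefficiently, a match could conceal a real cost. Should your argument turn on that distinction, vary base speed widely between intervals and see whether performance holds. Write that change detection is harder only when d/Δ is reliably greater than 1.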